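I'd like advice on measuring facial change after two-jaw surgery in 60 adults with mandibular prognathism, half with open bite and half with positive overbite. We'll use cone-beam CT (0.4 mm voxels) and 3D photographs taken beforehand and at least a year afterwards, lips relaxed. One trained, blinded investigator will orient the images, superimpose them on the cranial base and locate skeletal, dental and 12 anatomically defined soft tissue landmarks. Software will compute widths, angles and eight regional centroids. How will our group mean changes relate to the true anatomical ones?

Your group mean changes should closely match the true anatomical changes, probably to within a few tenths of a millimetre for linear measurements.

Landmarks placed by eye do vary from one occasion to the next, so the question is whether that variation is large or directional enough to move a mean. As a rough estimate, a trained observer places well-defined points to within 0.5 to 1 mm. A change involves two placements, giving about 0.7 to 1.4 mm of error per patient. Averaged over 30 patients, that falls to roughly 0.15 to 0.25 mm, and to about 0.2 to 0.4 mm for the difference between groups. Two-jaw surgery typically moves the jaws and overlying tissues by several millimetres, far more than this.

To bias the means, placement would have to err consistently in one direction after surgery or in one group. A single blinded investigator using fixed anatomical definitions leaves little room for that. The adult cranial base is a stable reference untouched by the operation, relaxed lips standardise posture, and swelling will have resolved by a year. Small shifts in region boundaries likewise add scatter to the centroids without pushing them in a particular direction.

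Report the mean changes with confidence intervals, which will already include the placement noise, and read them as sound estimates of the real skeletal and soft tissue change in each group.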